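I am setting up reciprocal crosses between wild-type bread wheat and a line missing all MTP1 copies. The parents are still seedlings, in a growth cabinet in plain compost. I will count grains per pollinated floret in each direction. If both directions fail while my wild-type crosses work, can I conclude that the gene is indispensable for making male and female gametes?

That conclusion would mistake reversible zinc poisoning for an absolute requirement. Without MTP1, plain compost overloads the flowers and both sexes fail. Merely halving soil zinc does not restore selfing.

Add a second set of parents of both genotypes. Wash their seedling roots free of compost, pot them in sand and perlite (1:1 by volume), and supply full nutrients with zinc limited to 0.005 µM, three times a week until maturity. Repeat the crosses there. Recovered seed set shows that the sterility is conditional. Include selfed ears as a check, since this rescue is only lightly tested.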